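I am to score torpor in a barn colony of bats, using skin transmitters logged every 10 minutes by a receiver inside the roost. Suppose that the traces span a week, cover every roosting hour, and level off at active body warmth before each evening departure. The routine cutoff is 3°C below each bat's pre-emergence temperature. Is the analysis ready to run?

Lost signal would be most people's first concern, but these records cover all the roosting hours.

What makes me pause is treating one of the subject's own measurements as fixed. If it drifts with the response, the comparison is biased. Total AKT protein, for instance, can fall under prolonged inhibitor treatment and inflate any blot ratio that uses it as the divisor. In bats, the equivalent is skin that stays cold right up to emergence, dragging the cutoff down until torpor looks normal.

For that to happen, the pre-emergence readings have to be cold. Mine come from a warm plateau before every departure, which is just when this anchor is reasonable.

I'll run it as written. I'll subtract 3°C from each bat's pre-emergence value, count runs of at least two readings below that line, and add up the minutes for each day.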